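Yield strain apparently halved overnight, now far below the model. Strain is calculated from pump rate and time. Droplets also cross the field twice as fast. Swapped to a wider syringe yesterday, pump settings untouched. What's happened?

The pump is almost certainly still using the old syringe diameter. It converts your requested flow rate into a plunger speed, so a wider barrel delivers more than the display says, in proportion to the diameter squared. A bore about 1.4 times wider doubles the flow. The droplets then move twice as fast and reach the same true yield strain in half the time, which your calculation reports as half the strain.

Look up both inner diameters and check that the square of their ratio is close to two. Then enter the new diameter and recheck the rate setting, since some pumps reset it. Confirm the delivery by weighing water collected over a timed interval, taking 1 mg as 1 µL and collecting at least 100 mg in a covered vial.

You can probably keep the affected runs. Multiply their flow rates, strain rates and strains by (new diameter/old diameter)². They were made at twice the intended strain rate, though, so repeat one at the correct speed before pooling them. If a discrepancy remains, try the old syringe size again, because larger syringes tend to take longer to reach steady flow and pulse more at low rates.

In future, calculating strain from droplet displacements in the movies will protect you from both wrong settings and startup lag.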